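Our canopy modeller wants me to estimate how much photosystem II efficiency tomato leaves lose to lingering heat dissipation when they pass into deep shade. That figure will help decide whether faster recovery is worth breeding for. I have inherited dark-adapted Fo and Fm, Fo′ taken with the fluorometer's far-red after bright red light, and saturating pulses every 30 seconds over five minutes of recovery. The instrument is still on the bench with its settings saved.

In deep shade most centres are open, so the model needs open-centre non-photochemical quenching (NPQ). Supplying the usual closed value, Fm/Fm′ − 1, could exaggerate the loss. Yet raw Fo′ could make it vanish, because an internal far-red source can boost the measuring light enough to fill much of the small drop from Fo.

My first job is therefore to read an inert fluorescent standard at the saved settings, with and without far-red, and a non-fluorescent blank for offsets. I'll divide all far-red readings by the standard's on/off ratio. Next I'll remove a constant photosystem I signal everywhere, carrying a range around 30% of Fo into the predictions.

The corrected values give NPQopen = (Fo/Fo′ − 1) × Fm/Fo. Assuming unchanged photochemical capacity, the fractional efficiency loss is 1 − Fo′/Fo.

Before handing that over, I'll fit Fm/F′ − 1 against Fm/Fm′ − 1 leaf by leaf, where F′ is the level just before each pulse, keeping only fully reopened points. Each pair spans under a second, so the slope estimates the open-to-closed ratio with little time for relaxation. If it disagrees with my direct ratio, I'll revisit calibration and reopening before advising the breeders.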